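A Bacillus biofilm can be thicker than the seedling root beneath it, and still slide off in a rinse. Counting the bacteria that remain therefore penalizes strains that grow in clumps, compared with those that stay dispersed.

Lipid vesicles fused within droplets in oil suffer a comparable sorting. One lipid is retained only about a third as well as another, perhaps because it enters the oil. The mechanisms differ, but each procedure changes a mixture's proportions while reducing its amount.

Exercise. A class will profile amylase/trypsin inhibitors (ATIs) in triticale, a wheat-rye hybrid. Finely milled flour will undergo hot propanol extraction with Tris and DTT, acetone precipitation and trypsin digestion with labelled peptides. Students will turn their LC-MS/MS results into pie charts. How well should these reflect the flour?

Solution. Shares are being calculated after steps that leave material behind. When one component is preferentially lost, every other share grows. The residue and acetone are potential exits, like the rinse and the oil, and any inhibitor favouring them gets too thin a slice. Students might then name the wrong ATI as dominant.

Which ones suffer has to be measured. In wheat, this workflow can give lower totals than mild bicarbonate despite nearly complete protein recovery. The inhibitors 0.19, 0.53 and WASI fall short, while CM2, CM16 and CM17 gain nothing in amount. The cause is unproven and results vary by laboratory, so for triticale this is only a suspicion.

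Test it by extracting replicate 50 mg portions twice in 0.5 mL of 50 mM ammonium bicarbonate, for 30 minutes at room temperature. Dry the pooled extracts, digest, and compare both methods in mg/g for each inhibitor before drawing any charts.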